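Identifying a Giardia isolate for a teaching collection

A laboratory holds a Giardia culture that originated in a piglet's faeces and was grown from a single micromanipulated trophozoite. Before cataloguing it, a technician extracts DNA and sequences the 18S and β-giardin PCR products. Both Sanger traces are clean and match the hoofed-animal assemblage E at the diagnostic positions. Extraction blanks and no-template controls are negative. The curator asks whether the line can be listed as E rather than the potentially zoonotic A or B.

Agreement between these two loci needs caution when DNA comes directly from faeces. An animal may harbour several assemblages, and each PCR may favour one of them. Because both assays often miss B in a mixture, a stool sample with these results would have undetermined zoonotic status until an assay able to expose B had succeeded.

This culture, however, descends from one trophozoite. Any other assemblage in the piglet was left behind when that cell was picked, so there is no co-infection for the primers to conceal. The task is simply to identify one lineage, and two concordant loci are sufficient for that.

Follow the ordinary procedure. Trim the poor-quality ends of the reads, document their alignment with reference sequences, and file the traces with the control results. Then catalogue the line as assemblage E, naming the two loci used. No additional PCR is needed to search for hidden B. The entry describes the cultured line and makes no claim about everything the original piglet carried.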